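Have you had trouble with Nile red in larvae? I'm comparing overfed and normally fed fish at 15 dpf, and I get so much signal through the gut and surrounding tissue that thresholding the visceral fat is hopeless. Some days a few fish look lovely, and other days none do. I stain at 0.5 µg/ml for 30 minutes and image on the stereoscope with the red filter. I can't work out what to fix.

Your red filter is the likeliest problem. Nile red emits red in membrane phospholipids and yellow-gold in stored fat, so that channel lights up most tissues. I'd work through these in order:

1. Switch to the GFP filter. View the same fish in both channels, and if distinct droplets emerge near the swim bladder and pancreas in green, you have your main fix.

2. Clear the gut. Food both fluoresces and takes up dye, so feeding time could explain your good and bad days. Fast both groups overnight, but no longer, since they will draw on their fat. An unstained fish will reveal autofluorescence.

3. Standardize the staining. Your dose and time are reasonable, but Nile red precipitates and sticks to plastic. Dilute it freshly, keep fish numbers and volume constant, stain in the dark, and rinse twice for five minutes.

4. Measure standard length. Visceral fat is only just appearing at around 5 mm, so small 15 dpf fish may have none. If only the biggest look lovely, try 21 dpf, and account for length in your comparison.

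Image with the right side facing the objective, where the first fat appears, at a fixed exposure. If thresholding still fails, try BODIPY 493/503, which is more selective for neutral lipid.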